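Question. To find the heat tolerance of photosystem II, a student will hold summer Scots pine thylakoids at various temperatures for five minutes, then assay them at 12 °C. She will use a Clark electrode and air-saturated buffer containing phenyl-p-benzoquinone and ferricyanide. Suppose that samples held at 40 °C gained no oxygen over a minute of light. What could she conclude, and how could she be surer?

Model answer. The inference rests on a zero, read from a quantity that can move in both directions. No change can mean that nothing is happening, or that two opposed processes cancel. Where both exist, the signal vanishes before the forward process does.

Pine thylakoids consume oxygen under illumination even with these acceptors. This uptake can halt the rise in unheated summer samples, and outweighs production in early-spring ones. She could therefore conclude only that production did not exceed consumption over that minute. Calling photosystem II destroyed could understate its tolerance, and how heating affects the uptake is unknown.

She should repeat the whole series with the uptake deprived of oxygen. The buffer is bubbled with nitrogen in the closed chamber until the signal is zero. Thylakoids are added in darkness, and bubbling continues for about 8–10 seconds to remove the oxygen that enters with them. Back at zero, she stops the gas, seals without bubbles and promptly illuminates for 60 seconds. An early rise would show surviving activity, while a flat trace, beside a rising unheated control, would support inactivation.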